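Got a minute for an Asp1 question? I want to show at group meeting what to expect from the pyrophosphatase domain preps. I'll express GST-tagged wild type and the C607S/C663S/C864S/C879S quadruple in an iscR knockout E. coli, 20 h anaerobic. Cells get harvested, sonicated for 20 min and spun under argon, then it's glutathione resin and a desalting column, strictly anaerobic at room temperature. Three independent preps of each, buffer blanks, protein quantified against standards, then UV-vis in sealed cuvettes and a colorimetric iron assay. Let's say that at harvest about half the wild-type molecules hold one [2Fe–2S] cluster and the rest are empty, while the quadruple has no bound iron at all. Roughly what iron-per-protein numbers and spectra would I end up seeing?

The 20 minutes of sonication catches my eye, because an exposed Fe–S cluster can be lost during lysis, leaving you with less than the cells contained. The main route is oxidation, though, and you're under argon at that stage and strictly anaerobic afterwards. With the usual pulsing and cooling, I wouldn't expect much loss. Glutathione resin and desalting are gentle too, with no imidazole or metal column to disturb the iron, so the preps should largely reflect the occupancy at harvest.

Half the molecules carrying two irons gives **about 1 Fe per wild-type monomer**, perhaps slightly less after handling. Use the mass of the whole GST fusion when calculating that. The **quadruple should be near zero**, with at most a trace of stray iron.

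Concentrated wild type should look reddish brown. Besides the 280 nm protein peak, expect the usual oxidised [2Fe–2S] features: a band near 320–330 nm, broad absorption around 410–460 nm and a weaker shoulder near 550 nm. As a rough estimate, 50 μM protein would contain 25 μM cluster and give an absorbance of about 0.2 near 420 nm in a 1 cm cuvette. The quadruple should be colourless, with the protein peak and an essentially flat visible spectrum.

For the slide, overlay the spectra normalised to protein concentration and put the iron ratios beside them, noting that one iron per protein corresponds to 50% cluster occupancy.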